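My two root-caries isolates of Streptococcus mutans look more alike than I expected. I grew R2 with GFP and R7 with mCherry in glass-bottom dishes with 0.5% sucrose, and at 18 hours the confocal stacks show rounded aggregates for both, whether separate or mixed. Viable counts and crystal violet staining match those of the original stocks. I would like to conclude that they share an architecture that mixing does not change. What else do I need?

Two isolates can look alike because both naturally aggregate, or because a reporter construct has made a lawn former clump. An mCherry construct can do this in just one isolate, though the evidence is slight. Counts and biomass cannot tell you which happened.

Construct R2-mCherry and R7-GFP. Image all four tagged strains individually against the untagged stocks, with a common counterstain, in three independent experiments. Keep only those matching their parent's architecture within replicate variation. If R7 clumps only when red and the others pass, redo the mixture using R2-mCherry and R7-GFP.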